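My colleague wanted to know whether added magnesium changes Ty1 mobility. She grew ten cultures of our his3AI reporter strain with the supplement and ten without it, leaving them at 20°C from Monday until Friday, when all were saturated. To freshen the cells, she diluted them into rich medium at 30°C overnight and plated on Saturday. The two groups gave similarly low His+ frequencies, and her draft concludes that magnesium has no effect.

These plates cannot support that conclusion, because His+ frequency does not keep a running total of past events. Reaching early stationary phase can cut the apparent rate something like sixfold, depending on background, and can hide a treatment effect present during growth. Saturating both groups does not cancel this. The overnight step adds another loss, since 30°C suppresses new events while the existing His+ fraction drops with successive doublings.

She should repeat the experiment from 30°C starters, seeding independent cultures at 5,000 cells/mL and growing them at 20°C. Growth curves in both media should establish a shared, clearly exponential endpoint, such as 10⁷ cells/mL. Each culture should go straight onto selective and rich plates when it gets there. If colonies are scarce, she needs larger volumes.

She should check that log2(final/initial viable density) is similar between groups, then report dilution-corrected frequencies and apparent rates with phase and doublings. To gauge the overnight loss in her strain, she can measure frequency before (f0) and after (f1) regrowth. Retention per doubling is (f1/f0)^(1/g), with doublings g calculated from colony-forming units.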